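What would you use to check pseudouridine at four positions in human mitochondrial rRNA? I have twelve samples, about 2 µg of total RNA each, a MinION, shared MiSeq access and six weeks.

I'd use BID-seq-style bisulfite treatment followed by targeted amplicon sequencing on the MiSeq. Pseudouridine shows up as a deletion, and mitochondrial rRNA is abundant enough to need no enrichment.

1. Order primers for 100 to 150 bp amplicons and book the MiSeq now. Make unmodified in vitro transcripts of 12S and 16S to measure background.
2. DNase-treat the RNA, since mitochondrial DNA would dilute the signal. Use about 200 ng each for treated and untreated reactions.
3. Follow the published near-neutral bisulfite protocol with fresh reagent (70 °C for three hours), desulfonate, and reverse transcribe with SuperScript IV.
4. Pilot two samples by week two, including a no-RT control and the established 16S site at position 1397.
5. Run all twelve in duplicate by week four, aiming for 5,000 reads per amplicon with about 20% PhiX. That leaves time for a repeat.

Check the neighbouring bases first, because a deletion within a run of Us can't be assigned to one position. Deletion rates also depend on context, so absolute percentages need synthetic modified standards.

CMC treatment with primer extension is a good alternative for ambiguous sites. MinION direct RNA sequencing is better if you want to survey both whole rRNAs, but it takes more RNA and costs more per sample. If the MiSeq queue slips, sequence your amplicons on the MinION, allowing for higher background deletions.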